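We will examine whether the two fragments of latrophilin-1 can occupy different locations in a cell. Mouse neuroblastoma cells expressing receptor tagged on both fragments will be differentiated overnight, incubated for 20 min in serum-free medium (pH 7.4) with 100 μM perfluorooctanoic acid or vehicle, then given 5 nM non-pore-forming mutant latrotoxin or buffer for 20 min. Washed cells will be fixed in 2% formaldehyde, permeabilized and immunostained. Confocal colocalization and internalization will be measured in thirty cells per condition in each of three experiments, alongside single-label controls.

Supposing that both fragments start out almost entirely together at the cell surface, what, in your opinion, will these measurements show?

Latrophilin's fragments are held together noncovalently, so an amphiphile that partitions into the membrane could loosen their association without dissolving the bilayer. Your two incubations then allow enough time for lateral movement and endocytosis.

I did consider whether PFOA might simply injure the cells. However, 100 μM is roughly a hundredfold or more below its critical micelle concentration, and the exposure is brief. Even without serum, damage sufficient to rearrange the receptor is unlikely. Confocal resolution matters more, because separated fragments that remain intermingled will still overlap. That will understate dissociation, but it won't hide separate patches or vesicles.

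I expect PFOA to give a partial but measurable fall in colocalization, with some surface patches and internal puncta enriched for just one fragment. The fragments should internalize at least partly separately, though I am less sure of their relative rates. Vehicle cells should retain high surface overlap, and mutant toxin alone should keep the fragments together, probably in clusters with some joint uptake. After PFOA, toxin should still bind the N-terminal fragment but is unlikely to restore full overlap. That pattern would support your proposal that the fragments can occupy different locations.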